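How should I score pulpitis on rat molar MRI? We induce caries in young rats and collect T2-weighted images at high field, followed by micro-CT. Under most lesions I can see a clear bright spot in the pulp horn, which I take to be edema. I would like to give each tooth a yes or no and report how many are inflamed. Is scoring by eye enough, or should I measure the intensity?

Look at your sound teeth first. Nearly all will have that same bright horn, although healthy horns lack an inflammatory infiltrate. Horns under moderate caries look much the same, so the spot cannot tell you whether early pulpitis is present. Measuring its peak is unlikely to help, because advancing inflammation widens the bright area without detectably raising its maximum.

Stage the lesions on micro-CT, learn the normal outline from sound teeth of the same age, and then follow each pulp through adjacent slices:

- If brightness stays within the horn, record "indistinguishable from normal."
- If it extends further through the coronal pulp, record "suggests spreading inflammation."
- If a dark zone surrounds an exposure, record "suggests severe inflammation." A search for bright spots would miss this tissue entirely.

These patterns rest on limited evidence from male rats at 7T, and their diagnostic accuracy is unknown. Check that sound teeth you kept aside score negative, and compare your calls with CD43 and CD68 staining. To count early pulpitis, you will need histology.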